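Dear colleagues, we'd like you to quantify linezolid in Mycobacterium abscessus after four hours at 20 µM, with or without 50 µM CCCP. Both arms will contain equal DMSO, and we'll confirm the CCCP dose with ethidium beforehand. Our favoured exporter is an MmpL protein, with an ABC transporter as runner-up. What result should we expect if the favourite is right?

Solvent effects are what people generally ask about, and your matched DMSO takes care of them. The forecast depends more on an unstated premise, that two substances will react alike to one broad perturbation. They need not, so a correct hypothesis can appear to fail beside a perfectly good control.

Expect ethidium to rise, but be prepared for no change in linezolid even if you are right. That combination occurs in M. abscessus alongside genetic evidence for an MmpL, although the family is proton-driven. Its cause is unknown, as is its frequency with other pumps. Promoting your ABC candidate on that result would be a mistake.

We would report it simply as no detectable CCCP effect. For a prediction that distinguishes your candidates, deplete each by CRISPR interference for 18–24 hours, and fix half of each culture in 4% paraformaldehyde for an hour before adding drug. If the MmpL drives efflux, its depletion should raise linezolid relative to undepleted cells in the live half only. Please also send complemented strains with comparable expression of active and transport-inactive protein. Only the active one should bring accumulation back down.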